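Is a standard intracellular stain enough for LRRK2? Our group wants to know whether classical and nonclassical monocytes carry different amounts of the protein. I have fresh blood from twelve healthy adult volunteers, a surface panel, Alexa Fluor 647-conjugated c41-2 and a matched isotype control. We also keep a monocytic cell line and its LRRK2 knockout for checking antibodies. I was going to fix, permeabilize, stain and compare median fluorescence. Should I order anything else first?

Best answer: Go ahead with the standard stain. Titrate the antibody, check specificity with your parental and knockout lines, and compare each subset's median after subtracting its own control background. Bear in mind that an isotype only approximates that background.

Extra ordering becomes necessary in mouse work. Cultured mouse macrophages hold about a fifth as much LRRK2 as human ones, so wild-type cells can look like knockouts, and Lrrk2 BAC transgenics are used to get a measurable signal. Your cells come from people, and human monocytes normally contain enough to stain directly.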